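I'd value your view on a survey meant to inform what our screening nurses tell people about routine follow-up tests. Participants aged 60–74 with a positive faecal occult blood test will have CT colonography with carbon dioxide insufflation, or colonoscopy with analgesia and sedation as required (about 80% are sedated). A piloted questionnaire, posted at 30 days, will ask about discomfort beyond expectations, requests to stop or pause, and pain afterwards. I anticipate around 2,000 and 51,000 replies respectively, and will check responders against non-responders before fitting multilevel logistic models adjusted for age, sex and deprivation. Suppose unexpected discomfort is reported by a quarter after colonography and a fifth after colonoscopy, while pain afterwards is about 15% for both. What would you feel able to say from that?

Let's put the two groups side by side and ask what differs besides the instrument. Sedation comes first, since about 80% of colonoscopy patients receive drugs that dull discomfort and can blur its memory, while colonography patients are ordinarily fully awake. That won't cancel, and sparing roughly one in sixteen sedated patients a report of unexpected discomfort would account for the whole gap, which is quite plausible. But our nurses are describing the tests as routinely delivered, and sedation is part of the colonoscopy people will actually have. It would mislead us only if we claimed that colonography is intrinsically more painful.

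Next we look at the yardstick, which is each person's own expectation. Someone anticipating a simple scan may be surprised by gas cramps, while someone braced for colonoscopy may be relieved. So we can't rank absolute discomfort from this item, but that mismatch is exactly what the nurses need to know about.

We should also ask who gets each test, since colonography often goes to frailer people or follows an incomplete colonoscopy. Our adjustments won't fully remove that, and it could contribute to the gap. It limits predictions about one person switching tests, but the figures still describe the people being counselled for each.

We can therefore say that, in routine practice, about one in four respondents found colonography more uncomfortable than expected, against one in five after usually sedated colonoscopy. That is five more per hundred, with a rough 95% interval of three to seven before adjustment and clustering. Pain afterwards affects about one in seven with either test. Nurses can reasonably warn colonography patients that they will be awake and may feel more bloating and cramping than the word "scan" suggests.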